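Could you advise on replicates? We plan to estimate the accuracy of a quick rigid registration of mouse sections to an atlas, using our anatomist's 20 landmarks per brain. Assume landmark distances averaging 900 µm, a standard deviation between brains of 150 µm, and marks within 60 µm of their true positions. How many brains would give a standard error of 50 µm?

Before doing the arithmetic, I'd ask what you are averaging. A figure fed by two sources overstates either one, and replication only makes that overstatement more precise. Landmark distances contain the anatomist's error along with the algorithm's. With good registration hers can dominate, and separating them takes a simulated stack with known transforms.

That problem requires her error to be a substantial share of the distance. On your figures, she is within 60 µm of the truth, which is a stronger statement than agreeing with herself. A rigid transform cannot magnify that offset, so it explains at most a fifteenth of your 900 µm. Nearly all the distance is misregistration.

Use the ordinary calculation, then. Dividing 150 by 50 and squaring gives nine brains. Average the landmarks within each, and report target registration error across the nine.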